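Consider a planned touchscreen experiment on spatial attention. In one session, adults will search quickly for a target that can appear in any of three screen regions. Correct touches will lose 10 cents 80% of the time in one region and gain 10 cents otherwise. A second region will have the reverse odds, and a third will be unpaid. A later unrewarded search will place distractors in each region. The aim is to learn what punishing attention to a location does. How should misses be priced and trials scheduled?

Start from the two ways a trial can end.

1. A correct touch in the loss region is worth 0.8 × (−10) + 0.2 × 10 = −6 cents on average. If a miss costs m cents, the advantage of responding is m − 6.
2. Punishing attention requires that advantage to be negative. A charge above 6 cents makes attending profitable, and a smaller charge dilutes the punishment. Set m to zero, with a beep for errors and "Too Slow" for timeouts.
3. Someone maximizing earnings would now skip that region. Yet in one-session speeded color search with these stakes and this feedback, people average about two-thirds correct on the loss color, slipping late. Whether locations behave alike needs a full-length pilot. Plot accuracy and timeouts by region, block and person, and ask which region cost money and whether it was skipped.
4. Unequal accuracy produces unequal successful practice. Counterbalance the regions and always put the target in the one with the fewest correct touches, breaking ties randomly.
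5. Practice itself can attract attention, so measure distraction against the trained unpaid region. In the color task, the loss color distracts no more than its trained neutral counterpart, while the gain color adds about 15 to 20 ms.
6. If touching collapses in the pilot, try reduced stakes or shorter training first. If neither behavior nor answers reveal the loss, strengthen training.

A student asks, "Why doesn't the losing color grab attention, and do we need to know before we build this?"

The cause is unsettled. Perhaps losses produce capture only when attending reduces them, or perhaps people learn the loss only weakly. The design is the same either way, because a heavy miss charge rewards attending as a matter of arithmetic, and the pilot checks for learning. Build it with free misses, and collect the main data once the pilot shows both learning and continued responding.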